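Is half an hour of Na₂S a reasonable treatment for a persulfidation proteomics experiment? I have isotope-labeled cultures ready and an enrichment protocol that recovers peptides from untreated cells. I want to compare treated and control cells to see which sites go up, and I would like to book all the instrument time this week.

Pilot it before booking. So brief an exposure to Na₂S or NaSH may raise hardly any sites, although polysulfide or several hours of GYY4137 can raise most in the same assay. Findings vary between labs, however. In other cells, 1 to 24 hours of sulfide clearly increases total persulfidation, and the reason for the difference is untested. Using your own cells and enrichment, compare vehicle, your pulse, and 200 μM Na₂S₄ for 30 minutes. A response to Na₂S₄ alone means the assay works but your pulse induces nothing detectable. Two flat distributions call for troubleshooting.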